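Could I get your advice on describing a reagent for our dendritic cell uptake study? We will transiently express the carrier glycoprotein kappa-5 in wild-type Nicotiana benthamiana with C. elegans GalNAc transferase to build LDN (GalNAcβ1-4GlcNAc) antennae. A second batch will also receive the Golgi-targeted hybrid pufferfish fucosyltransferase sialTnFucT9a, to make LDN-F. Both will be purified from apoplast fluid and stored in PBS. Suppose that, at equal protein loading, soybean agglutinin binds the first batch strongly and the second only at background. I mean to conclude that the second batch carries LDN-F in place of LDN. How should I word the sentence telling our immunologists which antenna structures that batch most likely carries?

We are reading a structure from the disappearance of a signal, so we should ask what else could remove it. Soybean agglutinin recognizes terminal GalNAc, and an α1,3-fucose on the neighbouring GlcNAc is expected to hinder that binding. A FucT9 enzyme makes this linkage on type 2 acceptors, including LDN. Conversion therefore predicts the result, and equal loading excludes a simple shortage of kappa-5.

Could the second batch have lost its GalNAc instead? Would our assay look any different if part of it had? Masked GalNAc and missing GalNAc both read as background, as does any blend of the two. The first batch shows that LDN can be made and survive without the fucosyltransferase, but it cannot vouch for antennae built with another enzyme in the Golgi. All we can deduce is that little accessible LDN remains.

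For what replaces it, we have to rely on the limited experimental evidence on this enzyme in plants, since its nominal specificity would not predict the outcome. It tends to give some LDN-F together with a good deal of fucosylated GlcNAc lacking GalNAc, by a route that is unresolved. That knowledge is only semiquantitative, so we should offer no ratio.

We should write: “The second kappa-5 batch most likely carries mixed antennae, including some LDN-F and a substantial fraction lacking GalNAc, notably fucosylated terminal GlcNAc.” Either fucosylated structure might affect uptake, so we should check hexosaminidase-digested glycans by mass spectrometry, where the two differ by 203 Da.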